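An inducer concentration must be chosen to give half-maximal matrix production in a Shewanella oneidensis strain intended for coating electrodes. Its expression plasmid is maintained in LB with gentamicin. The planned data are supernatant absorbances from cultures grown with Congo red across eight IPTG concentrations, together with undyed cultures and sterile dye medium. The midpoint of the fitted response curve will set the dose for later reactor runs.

Confine gentamicin to the precultures, resuspend the cells in plain LB, and run the whole dose series and its controls without it.

To see why, express dye amounts as absorbances. Total dye C divides into dissolved, bound, and precipitated portions. The dissolved portion is sample absorbance S minus background B, so C − (S − B) = bound + precipitated.

Gentamicin can create that last term. Its size is unknown and may vary among cultures, defeating blank correction and shifting your midpoint. Once cell-free medium shows no precipitation, fit percent bound, 100 × [1 − (S − B)/C], against dose.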